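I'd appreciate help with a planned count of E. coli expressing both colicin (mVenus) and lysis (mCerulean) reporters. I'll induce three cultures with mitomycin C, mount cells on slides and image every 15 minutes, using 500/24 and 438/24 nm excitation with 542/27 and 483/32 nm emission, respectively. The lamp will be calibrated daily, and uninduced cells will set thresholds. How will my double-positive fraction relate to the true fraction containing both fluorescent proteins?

The main way to overcount would be for one bright protein to register in both channels, which thresholds from uninduced cells would not correct. Your cyan channel excites at about 426–450 nm and collects at 467–499 nm. mVenus absorbs weakly there and emits almost nothing below 500 nm. Your yellow channel excites at 488–512 nm, where mCerulean barely absorbs, so its long emission tail has little opportunity to contribute.

Each leak is therefore blocked on at least one side, and I would roughly expect well under 1% crossover with separate exposures. To create false positives, one reporter would need to be around a hundred times or more above the other channel's threshold while the second protein was absent. That is unlikely to affect many cells, and an induced single-colour sample would confirm it cheaply.

You could instead undercount cells whose protein is still immature or dim, particularly against cyan autofluorescence. Maturation takes roughly ten to twenty minutes in aerated cells, comparable to one frame, while SOS-driven accumulation continues for an hour or more. This should mostly delay a cell's classification by a frame or so.

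Your double-positive fraction should closely track the true fraction containing detectable amounts of both proteins, running slightly low during early induction and agreeing best once the signals have risen. These filters should not appreciably inflate it, so you can go ahead as planned.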